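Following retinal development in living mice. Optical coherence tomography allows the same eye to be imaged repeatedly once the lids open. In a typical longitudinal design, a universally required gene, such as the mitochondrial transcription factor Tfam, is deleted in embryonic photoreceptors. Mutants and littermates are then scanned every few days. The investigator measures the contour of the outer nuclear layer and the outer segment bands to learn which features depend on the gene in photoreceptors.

A scan cannot reveal which tissue caused a defect, so specificity must come from the breeding. Use the 219-kb BAC-Crx-Cre, and establish on reporter sections that the pigment epithelium remains unrecombined. The 12-kb promoter Crx-Cre seems equivalent but also acts in that epithelium and the brain. With essential genes, it can distort retinal layers and kill animals partway through imaging. BAC-driven deletion can preserve layering and growth while still preventing outer segment formation. Because support for this distinction is narrow, verify histology and body weight for each new gene.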